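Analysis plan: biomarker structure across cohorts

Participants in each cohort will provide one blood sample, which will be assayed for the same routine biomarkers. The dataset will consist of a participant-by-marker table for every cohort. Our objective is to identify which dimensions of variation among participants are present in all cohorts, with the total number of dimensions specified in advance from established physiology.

We will standardize within cohorts and fit them jointly by alternating least squares as Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with uncorrelated unit-variance scores Fᵢ, identical loadings C, and cohort-specific loadings Bᵢ. Holding the total fixed, we will increase the common components from none to all, retaining those added before explained variance drops markedly. Simulations matching our design will check this choice, as evidence for few cohorts is lacking.

We will not require .95 congruence between separate PCAs, because noise often keeps exactly shared components below it, even after maximal congruence rotation.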